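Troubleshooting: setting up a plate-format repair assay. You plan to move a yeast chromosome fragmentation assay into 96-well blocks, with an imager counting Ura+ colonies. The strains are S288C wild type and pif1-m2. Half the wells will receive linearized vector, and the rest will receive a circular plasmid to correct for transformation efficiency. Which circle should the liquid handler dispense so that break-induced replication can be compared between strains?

Most people would first try the uncut vector with an origin added. That circle still carries the telomere seed, and although it needs no repair, it can give no transformants in pif1-m2, leaving nothing to divide by.

Dispense seed-free pRS416, which does transform this mutant. Give parallel wells equal amounts of pRS416 or linearized vector, then divide vector colonies by pRS416 colonies. Changing the control shifts the calculated efficiency even in wild type, so values based on the other circle cannot serve as your reference. Program pRS416 for both strains and measure wild type afresh.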